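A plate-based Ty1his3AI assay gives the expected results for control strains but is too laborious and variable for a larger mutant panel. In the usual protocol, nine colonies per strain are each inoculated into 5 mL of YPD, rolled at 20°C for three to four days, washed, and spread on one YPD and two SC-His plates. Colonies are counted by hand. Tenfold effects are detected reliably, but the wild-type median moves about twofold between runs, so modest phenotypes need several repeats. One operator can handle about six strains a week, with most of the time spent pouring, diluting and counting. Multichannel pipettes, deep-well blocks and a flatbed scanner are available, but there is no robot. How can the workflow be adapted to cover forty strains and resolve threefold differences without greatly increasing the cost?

I'd move to deep-well cultures, spotted dilutions and scanned plates, with wild type in every block. Normalizing within blocks and harvesting at a fixed density should remove much of your twofold drift.

1. Pilot the format with wild type, spt3 and a known modest mutant alongside your tube assay. Find the volume of mid-exponential culture giving 20 to 50 wild-type His+ colonies, since small counts will erase your resolution. If 1 mL is too little, pool wells or use 24-well blocks instead of growing longer.

2. Grow eight independent colonies per strain to saturation at 30°C. Give each 96-well block ten mutants and two separated wild-type columns, replacing two of those wells with spt3 and a blank. Four blocks cover the panel at one well per culture.

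3. Dilute to about 5,000 cells/mL in 1 mL of YPD in square 2 mL wells. Add a sterile glass bead for mixing, use breathable seals, and shake at 20°C. Log the temperature, as it is a likely source of your drift. Harvest each strain near 10⁷ cells/mL to match doublings (roughly two days, longer for slow growers). His+ frequency can fall severalfold as cultures saturate, and not necessarily equally across strains.

4. Immediately spin, wash and resuspend in 200 µL of water. Make tenfold dilutions by multichannel and spot 10 µL in duplicate on YPD. Titering three wells per strain is enough if densities are similar.

5. Spread the chosen volume, up to about 100 µL, on half an SC-His plate. Dry the plates for two days beforehand so the liquid soaks in quickly. Two blocks a week will take about 100 plates.

6. Scan after three to four days at 30°C and count in Fiji, checking a dozen plates by hand.

7. Divide each median frequency, including zeros, by its block's wild-type median. Repeat the panel with positions shuffled, then run anything changed about twofold a third time, adding a second harvest density. Calculate confidence intervals on the log ratios, with runs as replicates.

Allow five to six weeks after the pilot. Strains giving mostly zeros will need 24-well blocks, your 5 mL tubes or flasks. If you expect few hits, replica plating patches first is cheaper, although it will miss some threefold effects.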